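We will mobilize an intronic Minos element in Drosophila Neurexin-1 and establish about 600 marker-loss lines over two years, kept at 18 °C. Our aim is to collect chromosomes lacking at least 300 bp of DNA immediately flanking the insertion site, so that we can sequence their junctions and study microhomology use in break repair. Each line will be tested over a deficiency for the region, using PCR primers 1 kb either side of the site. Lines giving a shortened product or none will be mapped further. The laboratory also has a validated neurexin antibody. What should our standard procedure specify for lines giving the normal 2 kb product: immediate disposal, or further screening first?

Discarding a stock is irreversible, so the question to press is whether a chromosome missing 300 bp of flank could still give a normal band. A simple deletion between the primers would yield 1.7 kb or less, which an ordinary gel separates easily from 2 kb. A deletion removing either primer site would yield nothing. Both outcomes are already retained.

The strongest counterexample is a deletion offset by leftover Minos sequence or filler DNA. Such junctions can form and would interest a repair study. However, the inserted length would have to match the loss to within roughly 100 bp, a coincidence within an already uncommon class. Finding those few would mean sequencing or digesting products from hundreds of lines, mostly precise excisions and small footprints, with little effect on the collection.

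A normal band could also come from another template. An intact homolog would mask every deletion, but testing over a deficiency for the region removes that copy. A duplicate of the locus elsewhere would require an unusual rearrangement, and occasional contamination does not justify a second screen of every line. Lethal excisions would show themselves by failing to give the test progeny, so they would never be scored as normal.

The antibody answers a different question. A qualifying intronic deletion could leave neurexin expression intact, while a line with reduced protein could have all its flanking DNA. Staining would matter if the aim were loss-of-function alleles, but here the selection criterion is physical loss of sequence, which the PCR measures directly. Meanwhile, even at 18 °C, hundreds of unwanted stocks would need repeated transfers over two years.

Specify immediate disposal of lines giving the normal 2 kb product over the deficiency, with no further screening. I am confident that this will lose very few qualifying deletions, too few to repay the extra work.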